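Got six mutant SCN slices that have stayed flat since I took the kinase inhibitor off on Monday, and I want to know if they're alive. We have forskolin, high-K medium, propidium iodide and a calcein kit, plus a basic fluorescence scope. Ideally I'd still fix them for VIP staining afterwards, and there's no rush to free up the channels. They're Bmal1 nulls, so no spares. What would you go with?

I'd give them a second washout and more time, then use forskolin on any that remain doubtful, since that leaves them intact for staining. After days in H-89, Bmal1 null slices usually stay flat through one medium change and restart only after another, even though the drug is reversible and wild types recover at once. Other kinase inhibitors may differ, but these rhythms are weak and erratic at best, so a flat trace could easily come from a healthy slice.

1. Check the raw counts first. Assuming this is a luciferase reporter, a signal steadily above a medium-only dish means living cells, because the reaction needs ATP. If all six clearly pass, you can skip the forskolin, but still do step 3.
2. Look at them in brightfield. Translucent tissue with clean edges is encouraging, while opaque, crumbling tissue is a bad sign.
3. Three to seven days after Monday's washout, rinse them and move them to new dishes of warm, drug-free medium with fresh luciferin (usually 0.1 mM). This may clear leftover inhibitor or give the network a nudge. Reseal well and record for at least another week. Look for repeated peaks, however irregular, since a lone peak after the change isn't recovery.
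4. Only then give doubtful slices 10 µM forskolin, starting with one or two, and include a wild type if you have one. With a Per reporter, look for a rise over roughly two to six hours, as induction through CREB doesn't need BMAL1. A rise means they're alive, but no response is inconclusive because the inhibited kinase may be part of that pathway.
5. If a slice still shows nothing, try calcein AM at about 2 µM for 30 to 45 minutes, then rinse and image it live. Look for green cells within the SCN itself, since glia at the edge can outlive the neurons.

I'd skip high K, which can release the VIP you want to stain, and propidium iodide, which labels surface damage even in good slices and can leave red background.

Forskolin can also alter VIP levels, so wash it out, allow a few days, and treat comparison slices alike. Then fix on the membrane in 4% paraformaldehyde for about an hour, and use a red secondary if you used calcein. Fix any deteriorating slice straight away.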